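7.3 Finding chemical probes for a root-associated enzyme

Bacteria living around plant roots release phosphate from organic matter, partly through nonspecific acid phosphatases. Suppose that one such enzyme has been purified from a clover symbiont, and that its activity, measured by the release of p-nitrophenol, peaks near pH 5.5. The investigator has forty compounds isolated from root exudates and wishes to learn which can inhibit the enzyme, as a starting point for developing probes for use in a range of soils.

Assay every candidate at both the acidic optimum and about pH 8 before rejecting any. The optimum gives the strongest signal, but it need not give the strongest inhibition. A compound may even accelerate the reaction in acid and slow it in mild alkali, so a single screen can eliminate a true inhibitor.

Use acetate and a phosphate-free alkaline buffer such as Tris, with otherwise matching ingredients. Establish a linear time course in each, compensating for low activity with longer incubation or more enzyme. Begin with compounds at 100 µM. Quench all samples in NaOH before reading at 405 nm, because nitrophenol colour itself varies with pH.

For each buffer separately, calculate from blank-corrected rates:

Inhibition (%) = 100 × (1 − rate with compound / rate with vehicle).

A reproducible positive value beyond control scatter in either buffer qualifies the compound. A negative value calls for a dose series across pH. The values should never be averaged.

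How often reversal occurs is unknown, as the evidence is narrow. Confirm hits in a second buffer and measure Km at each pH, since a changed Km can itself alter percentage inhibition.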